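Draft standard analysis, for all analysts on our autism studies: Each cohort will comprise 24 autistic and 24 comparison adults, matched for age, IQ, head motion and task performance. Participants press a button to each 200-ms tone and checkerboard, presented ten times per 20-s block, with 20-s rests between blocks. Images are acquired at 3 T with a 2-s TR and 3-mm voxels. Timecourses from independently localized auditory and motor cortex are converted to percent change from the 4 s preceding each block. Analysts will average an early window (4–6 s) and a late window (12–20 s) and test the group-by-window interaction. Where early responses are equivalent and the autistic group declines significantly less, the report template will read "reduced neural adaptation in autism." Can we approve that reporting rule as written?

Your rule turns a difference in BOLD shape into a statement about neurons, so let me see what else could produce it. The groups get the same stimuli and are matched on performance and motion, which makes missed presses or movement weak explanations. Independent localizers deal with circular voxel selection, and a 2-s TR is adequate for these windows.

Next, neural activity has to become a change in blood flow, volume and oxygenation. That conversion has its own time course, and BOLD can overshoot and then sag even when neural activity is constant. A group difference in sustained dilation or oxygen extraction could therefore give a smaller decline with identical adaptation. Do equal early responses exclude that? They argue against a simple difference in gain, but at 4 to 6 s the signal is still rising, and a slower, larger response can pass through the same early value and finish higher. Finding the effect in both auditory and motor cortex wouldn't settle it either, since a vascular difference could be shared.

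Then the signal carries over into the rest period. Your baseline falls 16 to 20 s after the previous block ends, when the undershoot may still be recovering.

That undershoot needn't wait for the block to end, though. Each stimulus produces its own rise and then a dip, and yours arrive about every 2 s. At 4 to 6 s, hardly any dip has developed. By 12 to 20 s, the dips from several earlier stimuli are subtracting from the responses to later ones. If your autistic group had shallower dips, it could match early and decline less with exactly the same adaptation. I can't tell from the design whether the groups differ that way, but your rule would report reduced adaptation if they did.

Your rests let you look, because the undershoot is exposed once stimulation stops. Have analysts add a window about 26 to 30 s after block onset, confirm that the signal has leveled off before the next baseline, and compare the groups' undershoots. Then repeat the late comparison, accounting for both early and undershoot amplitudes.

So I wouldn't approve the rule as written. Let the template read "smaller within-block decline of the BOLD response in the autistic group." If the gap persists at comparable undershoots, reduced adaptation becomes a more credible interpretation, though other vascular differences remain possible. If it disappears, you can't claim altered adaptation from these data.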